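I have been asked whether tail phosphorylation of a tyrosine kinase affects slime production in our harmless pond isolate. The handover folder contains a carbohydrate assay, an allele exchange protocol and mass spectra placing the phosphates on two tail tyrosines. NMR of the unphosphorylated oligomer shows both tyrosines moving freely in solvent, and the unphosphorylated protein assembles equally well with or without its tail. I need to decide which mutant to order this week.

Most people would start by changing both tyrosines to phenylalanine and reading the mutant as unphosphorylated. Is there any reason I shouldn't?

The substitution removes the hydroxyl as well as the chance of adding a phosphate. That matters in Wzc-like kinases whose unphosphorylated tail uses the hydroxyl to grip a neighboring subunit. Phenylalanine can then loosen the assembly just as phosphate does, and the result reads backward. For such a protein, I would keep the tail and compare an inactive kinase, a phosphatase mutant and the double mutant.

But our tyrosines are free in solvent even when unphosphorylated, and the oligomer does not need the tail at all. There is no grip for the substitution to break, so phenylalanine is a reasonable mimic here.

I will order the double substitution and put it at the native locus. I will measure carbohydrate per unit biomass in independent cultures alongside the parent, and blot for kinase abundance and phosphotyrosine. Provided the protein level holds, less slime will suggest that tail phosphorylation promotes production, and more will suggest that it restrains it.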